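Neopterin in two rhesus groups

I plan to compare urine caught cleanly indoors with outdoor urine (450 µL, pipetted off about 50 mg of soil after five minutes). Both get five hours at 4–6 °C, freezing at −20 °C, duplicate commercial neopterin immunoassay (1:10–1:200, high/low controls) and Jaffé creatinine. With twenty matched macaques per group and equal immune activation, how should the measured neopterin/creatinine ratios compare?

Equal immune activation should give similar neopterin excretion, and dividing by creatinine corrects for differences in urine concentration. Both groups share the same refrigeration, freezing and assays, so the handling difference is five minutes on soil.

Could that contact shift the ratio? The soil would have to add or remove a substantial fraction of one analyte relative to the other. Both are small, water-soluble molecules, mostly uncharged near neutral pH, and the urine outweighs the soil roughly ninefold, so adsorption losses to ordinary soil should be small. Five minutes is too short for appreciable microbial breakdown, and chilling slows any organisms carried over. So little soil contributes negligible amounts of either compound compared with urine, and dilution for the assays reduces any leached interferents. Liquid soaking into the soil costs volume without changing the ratio. Any remaining effect should be minor beside the normal variation among monkeys.

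The indoor and outdoor groups should therefore have about the same neopterin/creatinine ratios, with broadly overlapping distributions.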